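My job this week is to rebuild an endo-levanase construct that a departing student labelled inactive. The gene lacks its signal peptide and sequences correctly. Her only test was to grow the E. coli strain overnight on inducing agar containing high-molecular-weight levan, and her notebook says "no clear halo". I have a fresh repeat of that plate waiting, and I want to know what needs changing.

Possibly nothing does. Incomplete digestion can turn levan agar cloudier, so looking only for clearing can miss a working enzyme. I will compare the spot with an empty-vector control and count either haze or clearing as a candidate positive. Then I will melt plugs from the zone, its edge, distant agar and the control, and run them on silica thin-layer plates with sugar standards. An oligosaccharide ladder confined to the zone and edge would support keeping the construct. Few enzymes have been examined this way, so the chromatogram will decide.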